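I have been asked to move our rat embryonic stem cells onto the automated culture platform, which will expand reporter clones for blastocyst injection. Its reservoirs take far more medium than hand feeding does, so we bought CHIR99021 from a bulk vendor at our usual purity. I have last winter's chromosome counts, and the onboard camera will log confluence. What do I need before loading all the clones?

The bulk vendor is the change that matters here. A different source of CHIR99021 can double aneuploidy in these cells, or worse, in about three passages, while the camera records normal growth. Last winter's counts therefore cannot vouch for it. I will leave the clones frozen, split one karyotyped vial between old and new inhibitor on the platform, and passage at least three times. Then I will score about 55 G-banded metaphases from each, blind. The clones go on only if euploidy meets our injection threshold and the difference's confidence interval excludes an unacceptable loss.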